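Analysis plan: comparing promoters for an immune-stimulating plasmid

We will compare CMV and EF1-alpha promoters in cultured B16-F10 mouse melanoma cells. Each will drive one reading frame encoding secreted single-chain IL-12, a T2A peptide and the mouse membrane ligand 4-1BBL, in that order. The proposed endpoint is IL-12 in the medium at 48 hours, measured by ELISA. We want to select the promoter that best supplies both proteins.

The ELISA signal arises when T2A separates the two products during translation and IL-12 leaves the cell. It carries no information about whether 4-1BBL reaches the surface. In cultured B16-F10 cells, the proposed order gives good IL-12 secretion with almost no surface 4-1BBL staining, so this endpoint could select a plasmid that does half its job.

We will therefore amend the design and the analysis.

1. Both plasmids will start with 4-1BBL, retaining its membrane anchor, with no added signal peptide and no stop codon. T2A and IL-12 will follow, with IL-12 keeping its signal peptide and the final stop.
2. Controls will be separate plasmids for the two proteins and empty vector, all at equal total DNA.
3. At 48 hours, we will report both secreted IL-12 and the percentage of intact cells staining for 4-1BBL by flow cytometry.

In these cells, ligand-first restores that percentage to roughly the separate-plasmid level, although it induces less interferon-gamma from co-cultured spleen cells. We will advance a promoter to functional testing only if both expression readouts are within about twofold of separate plasmids.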